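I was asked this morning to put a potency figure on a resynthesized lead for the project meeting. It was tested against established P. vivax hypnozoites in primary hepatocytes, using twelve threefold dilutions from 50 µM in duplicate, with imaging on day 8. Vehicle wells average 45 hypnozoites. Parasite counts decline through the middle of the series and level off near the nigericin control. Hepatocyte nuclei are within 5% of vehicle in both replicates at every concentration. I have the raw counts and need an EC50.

Before fitting, I should ask whether any wells need setting aside. Imaging counts become misleading when a dose harms the hepatocytes, since damaged hypnozoites may then go uncleared and the count can rise again. Modest host loss can also produce a nonspecific drop in parasites. Either would make me doubt the affected doses.

Here the nuclei match vehicle all the way to 50 µM, in both replicates, and the response holds its plateau. There is no host damage to explain away, so the ordinary analysis is right.

I will convert each well to percent inhibition using 100 × (vehicle − test)/(vehicle − nigericin), taking the control means from the same plate. Then I will fit a sigmoid against log concentration with all twelve doses included, look over the residuals, and report the EC50 with its confidence interval and the maximum inhibition. The concentration causing 20% nuclei loss was never reached, so I will give it as greater than 50 µM. Nothing needs excluding or diluting further, and the figure can go to the meeting.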